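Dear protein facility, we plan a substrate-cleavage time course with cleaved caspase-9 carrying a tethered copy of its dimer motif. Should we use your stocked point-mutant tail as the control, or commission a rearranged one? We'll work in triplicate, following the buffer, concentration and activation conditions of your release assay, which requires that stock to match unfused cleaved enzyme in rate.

Thanks for the details. A slightly altered component is serving as a blank, and that can fail when high concentration compensates for its handicap. Overexpressed light-controlled RNA editors, for example, can edit even in darkness.

For your control to mislead, the tether would have to keep enough mutant motif bound to lower activity. That is probably why a point-mutant tail can silence full-length uncleavable caspase-9 on apoptosomes in low salt. Stronger dimerization there may bring stronger tail binding, making a scramble safer.

You are using the weakly dimerizing cleaved form, which the point-mutant tail spares, and our release assay establishes that under your exact conditions. Take the stocked control, run it at the same concentration as your native-tail protein, and carry out the time course as planned.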